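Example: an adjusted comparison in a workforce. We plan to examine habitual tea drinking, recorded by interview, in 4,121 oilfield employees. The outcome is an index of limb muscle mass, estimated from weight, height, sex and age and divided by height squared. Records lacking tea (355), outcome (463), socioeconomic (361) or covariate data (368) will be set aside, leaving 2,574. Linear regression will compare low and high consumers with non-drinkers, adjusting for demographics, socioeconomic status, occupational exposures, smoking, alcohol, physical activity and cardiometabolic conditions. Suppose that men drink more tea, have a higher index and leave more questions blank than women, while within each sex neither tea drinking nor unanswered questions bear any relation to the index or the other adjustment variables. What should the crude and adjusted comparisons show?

A crude comparison mixes any effect of tea with differences in who drinks it. Regression instead compares people who are alike on the adjustment variables, which here include sex among the demographics. Restricting it to complete records introduces no bias provided that, given those variables, being excluded is unrelated to the outcome.

Setting aside 1,547 of 4,121 records, about 38%, looks worrying, but that condition is met. Men are lost more often, so the remaining sample is more female than the workforce. Within each sex, however, those retained have the same index on average as those dropped. The loss changes the sex balance and widens the confidence intervals, by roughly a quarter, without creating a tea association within either sex.

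The crude comparison should show a higher index in tea drinkers than in non-drinkers, probably highest among high consumers. This happens because the drinking groups contain more men, and men have a higher index. The size of the gap may differ somewhat from that in the full workforce because the sex balance has changed.

After adjustment, the coefficients for both low and high consumers should be close to zero, departing from it only by sampling error. Adding sex should remove the crude association, with the other covariates changing little. The apparent advantage of tea drinkers is confounding by sex, and the adjusted analysis of the 2,574 complete records should correctly show no association.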